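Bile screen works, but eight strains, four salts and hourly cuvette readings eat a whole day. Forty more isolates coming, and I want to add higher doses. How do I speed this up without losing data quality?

Move to 96-well plates in a reader that incubates and logs OD600 automatically. With 48 strains, four salts, three doses and a bile-free control, you need 624 wells per replicate, or about eight plates with blanks. I'd therefore screen by endpoint first and run full curves only on the interesting strains.

- Use 200 µL per well, with doses such as 0.1, 0.3 and 0.5% where the broth stays liquid. Inoculate by multichannel to a starting OD of about 0.05.
- Incubate the plates together at 37 °C, anaerobically if needed, and read at 0, 6 and 24 h. Run three independent cultures on separate days.
- Include blanks for every salt and dose, plus a reference strain on each plate. Seal plates to limit evaporation.
- For curves, read every 15 minutes after a brief shake, and compare area under the curve with each strain's own control.

Higher doses of glycine conjugates can precipitate as cultures acidify, which looks like growth and won't show in sterile blanks. Buffer with 100 mM MES at pH 6.5 and confirm doubtful wells by spotting dilutions on agar. Glycodeoxycholate at 0.1% can also gradually gel GAM broth, invalidating ODs, so in GAM start it at 0.05% and test higher doses on MRS agar (0.1 to 0.75%, five days anaerobically). Other broths may differ, so first check that pilot tubes, with and without cells, still flow throughout a full run.

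Without a reader, spot the isolates onto bile agar with a 48-pin replicator, which also suits doses too cloudy to read. Either way, run your original eight first to check that their ranking holds.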